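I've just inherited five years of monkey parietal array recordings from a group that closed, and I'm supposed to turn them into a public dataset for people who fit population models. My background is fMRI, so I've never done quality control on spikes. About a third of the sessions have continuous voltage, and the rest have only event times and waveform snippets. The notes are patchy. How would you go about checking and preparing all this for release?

I'd release unsorted threshold crossings for every session, with quality flags, in NWB format on the DANDI archive (roughly your BIDS and OpenNeuro). Population models generally work well without spike sorting, and crossings are what all your sessions can share.

- Start with a read-only, checksummed copy and an inventory of animal, array, date, task, sampling rate, filters and thresholds. File headers often fill gaps in notes. Contact former members now about event codes, and confirm permission to share and the ethics approval.
- For snippet sessions, pool all events on each channel, including unsorted ones. Plot the waveforms, expecting a sharp trough and slower rebound over about a millisecond, and flag ringing or clipped shapes.
- For continuous sessions, use SpikeInterface to filter at about 250 to 5,000 Hz, subtract the array median and detect at -4.5 times a robust noise estimate. Keep any original events as the version comparable across sessions, and use these sessions to test your snippet cleaning.
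- For each channel, report rate, amplitude, threshold and stability. Reasonable starting flags are rates below 0.5 Hz, abrupt rate steps and mains periodicity.
- Across channels, flag events hitting more than about a quarter of the array within a millisecond, which are usually artefacts. Also flag pairs whose fraction of events coinciding within ±0.5 ms is well above chance (the other channel's rate times 1 ms), because models readily mistake electrical crosstalk for neural structure.
- A widespread excess suggests shared background voltage, which can survive median subtraction while waveforms look normal. For affected continuous sessions, add a version with ZCA whitening across channels before detection, estimating the covariance with spikes excluded. Start at -6 times the whitened noise, and check that coincidences fall while rates and waveforms hold. Snippets can't be whitened this way, so report their excess and warn that correlations may be inflated.
- Check behavioural alignment by plotting trial-averaged rates around task events. Sessions with unrecoverable codes can go in a separate neural-only tier.

Plot these measures over all five years. Gradual signal loss is normal, whereas jumps often mark changed hardware or settings. Warn users that a channel need not record the same neurons across days, flag rather than delete, and label metadata as recorded, inferred or unknown.

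Take five varied sessions all the way through first, and have an electrophysiologist spend an afternoon on them. Before release, run NWB Inspector and ask a modeller to fit something using only your documentation and example notebook.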